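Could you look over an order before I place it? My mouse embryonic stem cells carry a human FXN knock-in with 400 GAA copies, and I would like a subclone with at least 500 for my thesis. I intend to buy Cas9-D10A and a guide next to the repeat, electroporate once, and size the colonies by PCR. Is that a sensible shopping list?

Add wild-type Cas9 and make it your working enzyme. In cells like yours, D10A yields no detectable FXN expansions. A single cut 13 bp downstream adds roughly 100–240 repeats in a few percent of clones, while most stay unchanged.

Labs get differing results, so first size about 96 clones each from mock, wild-type and D10A treatments, with one guide for both enzymes. Run parental DNA alongside, and verify longer products by long-read sequencing. Screen up to about 300 cut clones before dropping the guide, and scale up once you confirm gains.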